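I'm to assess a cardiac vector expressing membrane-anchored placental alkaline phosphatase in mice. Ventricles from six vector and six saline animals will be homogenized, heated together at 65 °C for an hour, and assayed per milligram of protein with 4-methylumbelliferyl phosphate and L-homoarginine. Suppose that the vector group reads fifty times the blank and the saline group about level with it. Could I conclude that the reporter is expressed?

Unequal tissue pieces would be most people's concern, but normalizing to protein covers that. What catches my eye is the reliance on knocking out a competing activity, since an incomplete knockout leaves signal that passes for the real thing. Mouse kidney does this: its own phosphatase can stay high after heat and homoarginine, so a high reading there needs vehicle kidneys and independent confirmation.

For that to mislead me, though, substantial native activity would have to survive in ventricle. It would then appear in the saline ventricles, which get identical processing, and those would be sitting at blank. Background couldn't explain a fiftyfold signal. I'll convert the slopes using placental phosphatase standards, subtract the saline mean as usual, and report cardiac expression.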